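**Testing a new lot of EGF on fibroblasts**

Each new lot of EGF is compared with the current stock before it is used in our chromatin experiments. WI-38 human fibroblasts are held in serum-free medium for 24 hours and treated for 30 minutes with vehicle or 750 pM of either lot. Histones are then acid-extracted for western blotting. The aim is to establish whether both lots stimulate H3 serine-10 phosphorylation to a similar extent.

1. **Use anti-H3K9me2S10ph as the deciding probe.** The detectable response in starved fibroblasts lies on tails with dimethylated lysine 9. That modification prevents many H3S10ph antibodies from binding, so active EGF can appear inactive.
2. **Qualify the antibody by dot blot.** Apply 0.5 and 1 µg each of unmodified, K9me2, S10ph and K9me2S10ph peptide. Only the last should react, because binding to plentiful K9me2 would swamp the response.
3. **Compare cell cycle profiles in spare dishes.** Unequal numbers of mitotic cells distort the dual-mark signal.
4. **Blot conventional H3S10ph and total H3 alongside it.** These track the other phosphorylated form and loading. Use BSA blocking and determine linear ranges individually, as the dual mark is scarce.
5. **Calculate each mark's induction separately.** Divide the band-to-H3 ratio by the average ratio for vehicle. Raw intensities are not comparable between antibodies.
6. **Verify the assay with the current stock first.** Experience in other laboratories is inconsistent. Look for a rise that is prevented by MSK inhibition with SB747651A (5 µM, two-hour pretreatment) before judging any new lot.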